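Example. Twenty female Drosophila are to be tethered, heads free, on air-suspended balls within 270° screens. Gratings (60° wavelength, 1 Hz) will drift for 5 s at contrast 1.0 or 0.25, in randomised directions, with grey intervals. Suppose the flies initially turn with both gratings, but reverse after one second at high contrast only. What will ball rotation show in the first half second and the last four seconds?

Let's start with what moves the ball. It responds to the legs, and because the body is fixed, a fly trying to turn right pushes the ball left about the vertical axis. Tracking software usually flips that sign to report intended turning. We then align trials to grating direction, so any steady side bias cancels.

Could the free head give us a false reversal? Head following does reduce retinal slip, so we should compare the sizes. The grating moves at 60° per cycle times one cycle per second, or 60°/s, covering 300° per trial. The head can yaw only roughly 15–20° each way. Even perfect following would use that up in about a third of a second, and reversing the slip would require outrunning the grating, which it cannot sustain for four seconds. Resetting flicks briefly add slip in the original direction. Head movement could therefore alter the onset or amplitude somewhat, but is very unlikely to create a sustained reversal.

If there were no real reversal, we would see turning persist or fade towards zero. Simple fading would not carry the mean velocity across zero.

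So in the first half second, after a short latency, we expect turning with the grating at both contrasts. In the last four seconds, mean turning remains with the grating at 0.25 but runs against it at 1.0. The ball itself initially spins opposite to the drift in both cases, then switches to spinning with the drift at high contrast only. We should read this from angular velocity, since accumulated angle takes longer to cross zero.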